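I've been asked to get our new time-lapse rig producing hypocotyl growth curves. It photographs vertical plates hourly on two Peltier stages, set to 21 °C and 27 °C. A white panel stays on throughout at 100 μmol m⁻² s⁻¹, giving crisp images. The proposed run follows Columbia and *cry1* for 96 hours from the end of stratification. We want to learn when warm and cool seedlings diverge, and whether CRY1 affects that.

My camera lamp is also my growth light, so I must choose its brightness and daily hours together with the start of warming. As proposed, CRY1 would suppress most of wild type's response. Hourly imaging would just trace two nearly overlapping curves.

To film from germination, I'll set about 10 μmol m⁻² s⁻¹ at the plates and lengthen the exposure. Warm hypocotyls should finish at least twice as long. If imaging demands 100, I'll hold both stages at 21 °C for four days, then warm one for four more. Eight-hour days could also work in bright light, but I'd need infrared imaging overnight.

My mutant prediction changes too. The percent response of *cry1* should exceed Columbia's with the original settings, but be smaller under dim light or delayed warming. That reversal is unexplained and not widely tested, so I'll try both genotypes at 10, 40 and 100 on my chosen schedule.

I'll plot mean lengths, L, and 100 × (L27 − L21)/L21, with at least 30 seedlings per group in three independent runs.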